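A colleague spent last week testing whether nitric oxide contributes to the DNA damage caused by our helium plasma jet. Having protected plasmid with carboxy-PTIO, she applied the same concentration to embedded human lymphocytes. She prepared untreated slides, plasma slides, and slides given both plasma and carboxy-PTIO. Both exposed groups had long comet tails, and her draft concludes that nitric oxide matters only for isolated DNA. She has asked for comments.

The conclusion needs a fourth group: unexposed lymphocytes given carboxy-PTIO, with identical concentration, embedding, incubation time and temperature. Despite protecting plasmid, this reagent alone can produce around 60% comet damage in lymphocytes, with no further change after plasma. Her tails could therefore come from the scavenger. Findings vary, and it seems harmless or protective in some other cells and assays, so she should check her own against buffer. If it raises damage, she needs gentler conditions that still protect plasmid, or another scavenger. Meanwhile, nitric oxide's role in these cells remains undetermined.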